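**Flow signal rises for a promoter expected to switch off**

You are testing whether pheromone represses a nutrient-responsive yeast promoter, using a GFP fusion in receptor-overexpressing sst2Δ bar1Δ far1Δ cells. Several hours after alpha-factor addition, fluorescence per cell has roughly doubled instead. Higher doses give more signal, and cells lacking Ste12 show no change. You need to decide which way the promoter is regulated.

**Likely cause:** Pathway activation can triple or quadruple reporter content in this background irrespective of promoter, so a doubling may conceal repression. Like real induction, this gain tracks dose, requires Ste12 and occurs in far1Δ cells.

**Remedy:** Treat two matched constitutive reporter strains and a reporter-free blank alongside yours. Retain shmoos when gating, subtract the corresponding blank, and divide fluorescence by linear side scatter before forming treated/untreated ratios. Trust the correction only if the constitutive ratios approach one. A test ratio clearly below one then suggests repression, which transcript measurements should confirm.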